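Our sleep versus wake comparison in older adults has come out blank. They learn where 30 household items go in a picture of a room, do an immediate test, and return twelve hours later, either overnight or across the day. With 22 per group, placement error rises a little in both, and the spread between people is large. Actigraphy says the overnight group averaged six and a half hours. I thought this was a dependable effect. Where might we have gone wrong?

You may have done nothing wrong beyond running a small study of a small effect. The sleep benefit is fairly dependable in young adults, but often weaker or absent in older people, who get less slow-wave sleep. With 22 per group, you had 80% power only for a difference of about 0.86 standard deviations. Look at your confidence interval first, because if it includes a worthwhile benefit, the result is inconclusive.

The next suspect is the score. Mean placement error mixes slight imprecision with completely forgotten items, and a few wild guesses can dominate a 30-item average. Plot the item errors, and estimate chance by shuffling each person's responses among items. Then, as an exploratory analysis, count how many initially well-placed items were lost. Household objects also invite sensible guesses, such as putting the kettle on the counter, which can hide forgetting. Ask a few untrained people to place them, and if they approach your participants' scores, use arbitrary locations next time.

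After light training, people also retain their own slightly wrong locations, and can drift well away from those with little change in error. If the immediate test gave no feedback, compute the distance between each item's immediate and delayed placements, excluding likely initial guesses. If that is smaller than delayed error for most people, with groups pooled, compare it between groups. It may not reveal a sleep benefit, so report it as exploratory, alongside accuracy.

Uneven learning could also explain the spread, since people who start near chance have little to lose. Plot delayed against immediate error, and compare groups with immediate error as a covariate. Check whether the evening learners started worse, as older adults often perform best in the morning. Training everyone to a criterion, perhaps 70% within a piloted radius, followed by a test without feedback, should help with both.

Finally, the groups may have differed less in sleep than you intended. Six and a half hours is ordinary at this age, but actigraphy can't show depth or apnea, and the day group may have napped. Check any daytime records, and in future screen for apnea and sedatives and record EEG if possible.

For the next attempt, I'd have about 50 people do both conditions, a week or more apart, with counterbalanced order and rooms. That detects a paired effect of about 0.4. If recruitment is tight, first confirm that your task shows the benefit in young adults.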